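Dear student,

You might dismiss an inactivator of the signalling protein TC10 because it barely lowers an activity sensor in suspended cells. But detaching the cells with trypsin has already brought that sensor to baseline, leaving almost nothing to lower.

You might equally think that bone precursor cells are chronically stressed, on seeing their Xbp1 stress signal the afternoon after seeding. Replating itself raises it for hours, possibly through membrane tension as they spread. In both cases, routine handling has changed the cell before anyone looks.

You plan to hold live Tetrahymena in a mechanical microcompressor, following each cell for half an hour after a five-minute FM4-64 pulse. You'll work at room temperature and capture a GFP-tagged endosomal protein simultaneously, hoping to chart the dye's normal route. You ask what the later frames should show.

Those frames will show cells after long restraint, and may record their reaction to it. The compressor stands where detachment and replating stood. Under coverslips, especially in polyethylene oxide, Tetrahymena increasingly develop apparent multivesicular phagosomes that accumulate FM4-64, possibly from stress. I can only suspect the same of your device, but dye gathering in large GFP-negative bodies could tempt you to announce a normal downstream compartment.

Replated cells recover overnight, whereas here delay would probably hurt. Compare newly compressed and long-held cells at the same time after labelling, looking for phagosome-sized bodies with smaller vesicles inside. If holding brings them on, build your time course from freshly trapped cells. Examine each throughout its depth with GFP hidden, and measure only those with few or none.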